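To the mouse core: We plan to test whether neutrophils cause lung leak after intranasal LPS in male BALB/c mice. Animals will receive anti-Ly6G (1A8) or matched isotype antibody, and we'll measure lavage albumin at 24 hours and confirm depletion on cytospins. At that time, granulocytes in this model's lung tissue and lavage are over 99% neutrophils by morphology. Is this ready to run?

Injecting an antibody could itself affect inflammation, but your isotype group covers that.

Whenever one surface marker chooses the cells to be removed, we ask who else might display it, since their functions would be assigned to your target. For that to mislead, a second marked population must be present in meaningful numbers. Allergic lungs supply one: many of their abundant eosinophils can carry Ly6G and decline after 1A8, probably by direct depletion. Those experiments need eosinophil counts and, if these drop, a comparison with eosinophil-directed depletion.

Your granulocytes, however, are almost all neutrophils, identified by appearance independently of Ly6G. There is no substantial eosinophil population to lose. Go ahead with the two groups, confirm depletion as planned, and read a fall in albumin as support for a neutrophil contribution.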